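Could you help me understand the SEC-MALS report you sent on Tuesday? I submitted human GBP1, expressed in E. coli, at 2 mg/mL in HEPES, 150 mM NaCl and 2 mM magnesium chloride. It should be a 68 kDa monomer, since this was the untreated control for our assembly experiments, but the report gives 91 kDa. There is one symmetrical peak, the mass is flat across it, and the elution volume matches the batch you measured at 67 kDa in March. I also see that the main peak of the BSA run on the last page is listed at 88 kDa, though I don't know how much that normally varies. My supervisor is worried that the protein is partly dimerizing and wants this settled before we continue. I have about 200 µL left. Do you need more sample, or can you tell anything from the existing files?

We don't need more sample for now. This looks like an error in our calibration or processing, and your GBP1 is almost certainly monomeric. BSA should come within about 5% of 66.4 kDa, so 88 kDa should have been caught before the report went out. I'm sorry about that.

BSA reads 1.33 times too high, and dividing your 91 kDa by that factor gives about 69 kDa. The unchanged elution volume and flat mass support this, since partial dimerization would normally give earlier elution, a shoulder or a mass that varies across the peak.

Using the existing files, we will do the following:

1. We'll compare the light scattering and refractive index calibration constants with those from March, and check that dn/dc was set to 0.185 mL/g.
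2. We'll check baselines, detector alignment and normalization against the BSA monomer.
3. We'll reprocess both runs with the same corrected settings and reissue the report.

If the files don't reveal the cause, we'll recalibrate and verify with fresh BSA before asking for 50 to 100 µL, so please keep that much aside.

You can tell your supervisor that the standard was high by the same proportion and that these data give no evidence of dimerization. Any assembly samples measured in that session will need correcting too.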